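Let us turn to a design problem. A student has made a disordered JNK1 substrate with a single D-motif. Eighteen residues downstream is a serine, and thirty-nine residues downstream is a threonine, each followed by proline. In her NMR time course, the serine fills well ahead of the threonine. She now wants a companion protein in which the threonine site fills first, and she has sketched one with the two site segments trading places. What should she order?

Her sketch assumes that the nearer site wins. But her near site is also her serine, so distance and sequence are confounded. From about 13 to 43 residues downstream, JNK1 cares little about distance. It responds mainly to the flanks and the acceptor, preferring serine. Move the segments, and the serine will probably still lead.

She should give both sites matching flanks, then make two versions differing only in which position has serine and which has threonine. That makes either position early, although the threonine itself stays late. Matching matters because favourable flanks can outweigh the acceptor. Both sites must stay downstream, since upstream sites may never finish.

Next, she assigns peaks with single alanine mutants, fits each curve to p(t) = 1 − exp(−kt), and calculates r = k_fast/k_slow for both versions. If the order fails to flip, she should exchange the acceptors together with their flanks.

This picture rests mainly on one scaffold, and other labs report mixed results. Treat clean reversal as a prediction, and test it whenever you build such a pair.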